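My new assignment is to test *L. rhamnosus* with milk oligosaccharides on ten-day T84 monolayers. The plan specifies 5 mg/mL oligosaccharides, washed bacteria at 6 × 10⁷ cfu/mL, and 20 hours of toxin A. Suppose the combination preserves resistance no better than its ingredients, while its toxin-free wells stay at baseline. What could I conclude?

I'd be judging a self-multiplying treatment from one large starting dose. Populations that begin crowded can finish alike however they're fed, which probably hides some benefits of feeding them.

My bacteria would hardly need the oligosaccharides to fill the well. A negative result would apply to that inoculum alone, and reporting that the two don't cooperate would be a mistake.

For this pair, protection is known to peak around 10⁵ cfu/mL and disappear above 10⁷. The intact toxin-free wells wouldn't vindicate my dose, because excess bacteria lower resistance only when toxin is present. I can't steer by pH either, as protective cultures approach 5. I'll test 10³ through 10⁸ in tenfold steps under toxin, with and without oligosaccharides, plus oligosaccharides alone. Then I'll repeat whichever inoculum most exceeds the summed separate effects before concluding anything.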